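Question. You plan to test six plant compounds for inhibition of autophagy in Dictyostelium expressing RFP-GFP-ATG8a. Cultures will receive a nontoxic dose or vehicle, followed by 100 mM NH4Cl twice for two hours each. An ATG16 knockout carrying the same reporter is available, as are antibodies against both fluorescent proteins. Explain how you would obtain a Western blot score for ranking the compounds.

Model answer. A visible product must be chosen to represent a process, so I would first ask what else is needed to make it. A signal that depends on an additional event can be absent while the process runs normally. In heart muscle cells grown from human stem cells, for example, a compound can switch on growth-associated genes without increasing cell area, possibly because the cells are flat and immature.

Here the tempting score is free GFP at 27 kDa, which needs the two fluorescent proteins to be cut apart as well as delivered to lysosomes. If they stay together, even vehicle reads near zero, leaving an inhibitor nothing to reduce.

In NH4Cl-treated Dictyostelium they can indeed stay together: autophagy yields RFP-GFP at about 54 kDa, with free GFP undetectable. I would therefore retain 20–100 kDa on the membrane and identify this fragment with both antibodies. From background-subtracted anti-GFP signals, I would calculate RFP-GFP / (RFP-GFP + full-length reporter), the latter running near 70 kDa. After checking that the ATG16 knockout scores below vehicle-treated wild type, I would rank the compounds by how far they lower this fraction.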